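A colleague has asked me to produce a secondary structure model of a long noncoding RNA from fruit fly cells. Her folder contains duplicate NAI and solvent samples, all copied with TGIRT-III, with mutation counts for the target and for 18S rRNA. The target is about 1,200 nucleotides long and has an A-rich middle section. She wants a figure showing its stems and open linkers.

Before I fold anything, the combination of NAI and TGIRT-III needs attention. Adenine is usually among the brightest bases in SHAPE, but here it can have the smallest rise in mutation rate. Folding software treats low reactivity as support for pairing, so normalizing everything together could put false stems in that middle section.

This behavior is known from only one protocol, and I can't assume its size in her samples. I'll provisionally expect adenine to come last and leave the other three unranked.

1. I'll retain positions covered by at least 1,000 reads in both the NAI and solvent libraries, then calculate each increase as the NAI rate minus the solvent rate.

2. With the values still unnormalized, I'll draw cumulative distributions of both rates for each base. I'll calculate mean increase at A divided by mean increase at the other bases, checking that the duplicates tell the same story.

3. I'll compare bases at 18S positions known to be unpaired and accessible. This is the most informative step, because the target's adenines might really be paired, whereas these are not. If these are weak too, I should suspect the measurement.

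4. I'll ask whether adenine still tells paired from unpaired rRNA positions. If so, I can try normalizing each base on its own. If not, I'll mark adenines as missing in the constraints, because scaling them up would only enlarge noise. I'll adopt a correction only if it brings the predicted rRNA fold closer to the accepted one, since these fixes are unvalidated precautions.

5. I'll judge the target in 50-nucleotide windows, then repeat without adenines. If the middle looks structured only when they are included, I won't present it as a supported domain.

Should a deficit appear, I'll leave its cause open in the caption. Mutation rates cannot tell me whether fewer adducts formed or fewer were recorded as mutations.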